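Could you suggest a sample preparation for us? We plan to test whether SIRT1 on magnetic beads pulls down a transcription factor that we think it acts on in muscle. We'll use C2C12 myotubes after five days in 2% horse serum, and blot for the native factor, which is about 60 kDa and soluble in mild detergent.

What catches my eye is that the cells supplying your target also contain the activity on your beads. A target that has been through the reaction once may have lost the very thing the enzyme holds on to.

If myotube sirtuins keep your factor mostly deacylated, you could see plenty in the input, none on the beads, and abandon a real substrate. This is only a suspicion for SIRT1, as the evidence is thin and comes from another sirtuin.

I would test it by inhibiting deacylation in the living myotubes, because an inhibitor at lysis only preserves what remains. Try 10 mM nicotinamide for the final 24 hours, beside vehicle-treated dishes. Adjust dose and time against viability and the factor's abundance and acylation. Put both lysates on bait and tag-only beads without added NAD⁺, and look for a larger fraction of input captured after treatment.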